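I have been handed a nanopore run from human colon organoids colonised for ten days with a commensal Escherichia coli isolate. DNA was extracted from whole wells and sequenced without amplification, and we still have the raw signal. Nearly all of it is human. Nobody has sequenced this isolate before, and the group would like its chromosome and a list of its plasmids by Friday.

My first thought is to subtract the human reads and assemble the rest. But failing to align does not make a read bacterial. That pile will hold human repeats and probably poor reads, which could inflate my depth estimate, tangle the graph and close into false plasmids.

I need positive evidence of origin. E. coli has Dam, which writes 6-methyladenine (6mA) at its recognition sites, and human cells do not. Unamplified DNA keeps that mark, and I can call it without a bacterial reference. Dcm cytosine calls would suffer more from basecalling errors, so I will use Dam.

1. I will basecall again with a 6mA model matching our flow cell, staying in BAM to keep the MM and ML tags.
2. I will align to the most complete human genome available, mitochondria included, saving human reads as negative controls.
3. I will find Dam sites in each leftover read's own sequence, expecting about one per 256 bases.
4. I will count probabilities above 0.8 as methylated and below 0.2 as unmethylated. My score is methylated sites divided by the sum of both counts.
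5. I will plot human and leftover scores, starting with a requirement of three called sites, at least half methylated. These values are unvalidated, so I will move the cutoff into the valley below the methylated peak, where almost no human reads pass.
6. I will divide selected bases by roughly five million for depth, subsample only then if necessary, and assemble.

Afterwards I want to see a simple graph, the dam gene, and plasmids that are methylated and do not match human repeats. Small or site-poor plasmids could fail selection, so calling one absent means searching the rejects and running PCR.

The evidence for this approach is thin, and newer chemistry may narrow its benefit. I will also assemble all the leftovers and a size-matched random subset to see what selection gained me.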